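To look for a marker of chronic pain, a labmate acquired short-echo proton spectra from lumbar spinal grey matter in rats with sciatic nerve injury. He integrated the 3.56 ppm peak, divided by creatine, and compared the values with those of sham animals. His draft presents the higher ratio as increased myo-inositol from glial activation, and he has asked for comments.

This peak forms when broad cord lines merge glycine's singlet with a myo-inositol multiplet. Glycine is abundant in lumbar grey matter and appears to dominate in mice, although that needs checking in injured rats. His integral therefore cannot demonstrate glial activation.

He should refit to 4.2 ppm with both metabolites in a sequence-matched basis, then see whether removing glycine worsens residuals at 3.45–3.65 ppm. Claiming increased myo-inositol requires its other resonances to rise too. If its Cramér-Rao bounds mostly exceed 15%, its change is unknown. The glial claim needs staining.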